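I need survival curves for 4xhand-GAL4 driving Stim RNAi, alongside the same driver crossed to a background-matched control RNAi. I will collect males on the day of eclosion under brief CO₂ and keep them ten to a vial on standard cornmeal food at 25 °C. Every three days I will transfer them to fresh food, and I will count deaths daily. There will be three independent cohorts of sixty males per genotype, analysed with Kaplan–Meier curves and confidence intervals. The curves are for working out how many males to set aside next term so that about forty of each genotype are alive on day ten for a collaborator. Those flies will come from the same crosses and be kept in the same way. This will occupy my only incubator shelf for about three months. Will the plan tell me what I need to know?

The number I need is the fraction of newly eclosed males that reach day ten. Because next term's flies will come from the same crosses and live under the same conditions, this experiment measures that fraction directly. Any harm from CO₂, sticky food or transfers will be present both times, so it belongs in the estimate. Background effects and off-target knockdown would matter if I were attributing deaths to Stim, but they do not affect a head count.

Knocking down Stim in the heart could well shorten adult life. It could also kill the weakest animals before eclosion, leaving adults that look surprisingly hardy. That might reduce the yield of each cross, which I will notice while collecting, but it cannot bias my calculation, since I start counting from eclosed males on both occasions.

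Is the sample large enough? With 180 males per genotype and survival near 80%, the 95% interval would be roughly six percentage points either way. At 50% survival it would be about seven. Flies sharing a vial are not fully independent, so the real uncertainty will be somewhat greater, but three cohorts will give me a useful view of variation between batches. That is enough precision when the remedy for uncertainty is an extra vial or two.

What would the remaining weeks contribute? The Kaplan–Meier estimate at day ten depends only on what has happened up to that day. A death on day forty changes neither that estimate nor its confidence interval. Following every fly to the end would give me median and maximum lifespans, which nobody has requested, at the price of my only shelf for most of three months.

I am confident that the design answers the question, and that it does so long before its planned end. I will keep the three cohorts and the husbandry as they are, but stop each cohort at day ten. Then I will divide forty by the lower confidence limit for each genotype's survival and round up to whole vials.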